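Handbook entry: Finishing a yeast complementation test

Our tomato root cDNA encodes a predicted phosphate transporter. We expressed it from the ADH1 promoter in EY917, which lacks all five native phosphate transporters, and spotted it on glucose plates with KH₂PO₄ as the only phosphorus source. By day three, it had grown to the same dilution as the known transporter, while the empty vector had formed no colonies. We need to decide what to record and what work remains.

1. Check for rescue on inorganic phosphate (Pi) alone. These plates make a candidate meet the cell's whole phosphorus demand, so a weak transporter can look inactive. A failure would call for matched plates with 1 mM glycerol-3-phosphate to support basal growth. The tomato clone already keeps pace with the positive control, so supplemented plates are unnecessary.

2. Record the clone as complementing. Growth on Pi alone is the strongest plate result, and the blank vector spots tie that growth to the insert.

3. Confirm it in liquid Pi medium with at least three biological replicates, because plates and liquid cultures can disagree. Follow growth against the empty vector for about 28 hours.

4. Measure radiolabeled Pi uptake against the empty vector if you need proof of transport or kinetic constants, because growth is an indirect measure.

5. Limit the conclusion to yeast. The protein's role in tomato roots needs its own test, since activity in a foreign host does not establish native function.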